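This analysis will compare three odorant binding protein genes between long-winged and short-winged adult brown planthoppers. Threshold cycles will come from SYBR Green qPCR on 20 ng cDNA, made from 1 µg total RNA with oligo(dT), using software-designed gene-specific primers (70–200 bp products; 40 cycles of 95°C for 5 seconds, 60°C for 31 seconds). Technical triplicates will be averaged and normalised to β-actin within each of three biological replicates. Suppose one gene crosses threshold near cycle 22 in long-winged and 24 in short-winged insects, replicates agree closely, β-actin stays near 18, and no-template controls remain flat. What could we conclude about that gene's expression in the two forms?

I get a gap from β-actin of four cycles in long-winged insects and six in short-winged insects. That two-cycle difference means fourfold more transcript in the long-winged form if the product doubles each cycle.

Could SYBR Green be counting something else? Primer dimers strong enough to matter at cycles 22 to 24 should also appear in no-template wells, and those stay flat for 40 cycles. Those wells can't exclude template-dependent products, including genomic DNA, but to create the whole difference these would have to supply about three quarters of the long-winged signal, consistently across replicates. I think that unlikely with gene-specific primers at such early cycles. A melt curve and a no-reverse-transcriptase well would be routine confirmation.

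Next I wonder whether the reference really cancels, since the forms differ in flight muscle and reproductive tissue. However, β-actin stays near 18 from equal RNA input, and the target difference is already there before normalisation. An artefact would require a fourfold difference in cDNA yield hidden by an almost exactly opposite difference in actin expression, which is far-fetched.

Amplification efficiency doesn't cancel entirely either, because it sets what each cycle is worth. Over only two cycles, though, 90% efficiency gives 3.6-fold and even 80% gives 3.2-fold. That changes the estimate a little and leaves its direction intact.

I'd conclude that this gene's transcript is roughly three to four times as abundant, relative to β-actin, in the long-winged adults sampled, with fourfold as the nominal estimate. That is a sound expression difference in the material extracted, although it doesn't by itself establish more protein, better smell or a role in migration.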